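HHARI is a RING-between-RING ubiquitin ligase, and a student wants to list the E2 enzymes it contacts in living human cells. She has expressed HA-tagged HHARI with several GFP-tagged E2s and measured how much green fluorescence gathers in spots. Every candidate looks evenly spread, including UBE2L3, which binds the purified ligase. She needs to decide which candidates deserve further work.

A spot appears only when bound E2 outshines the free pool. At steady state, the amount bound equals the capture rate multiplied by the mean residence time. Brief contacts with scattered ligase molecules give little contrast, so diffuse GFP cannot exclude a partner.

Clustering both proteins concentrates sites and lengthens residence, because other contacts hold when one releases. Parkin illustrates the principle. Its dead mutant recruits poorly with GFP or HA, yet dimeric GST or oligomeric Ash lets it accumulate on depolarized mitochondria through phospho-ubiquitin binding, without ubiquitination feedback.

It follows that she should fuse Ash to HHARI, change its catalytic cysteine to alanine to block transfer, and coexpress each E2 fused to tetrameric Azami-Green. The E2 must keep its own catalytic cysteine, because loaded ubiquitin stabilizes binding. She can then divide green intensity in foci by total green intensity per cell, comparing against Azami-Green alone, UBE2L3 F63R and each fusion without the ligase.

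Foci above those backgrounds demonstrate binding. They cannot demonstrate activation, since HHARI binds E2 while autoinhibited.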